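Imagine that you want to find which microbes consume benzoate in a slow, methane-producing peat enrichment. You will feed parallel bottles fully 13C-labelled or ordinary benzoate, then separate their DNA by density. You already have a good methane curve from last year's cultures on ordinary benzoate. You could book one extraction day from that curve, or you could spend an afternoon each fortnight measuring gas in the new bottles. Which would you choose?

I would spend the afternoons. Last year's curve describes one reagent, and you are about to feed half your bottles another.

We learn that carbon isotope effects are small, so it is tempting to treat the two as interchangeable. Yet methanogenic enrichments can degrade uniformly 13C-labelled hexadecane many weeks later than ordinary hexadecane. Sensitivity to nearly pure 13C is one possible explanation and an inhibitory impurity is another, but neither is established.

Your peat culture may show no delay on benzoate. If it does, though, one extraction day could compare growing cells with cells that have barely started, leaving you too little labelled DNA. Gas readings cost far less than repeating the incubation.

So start labelled, unlabelled and substrate-free bottles from one culture, with at least three of each. Add labelled spares, and leave extra months in your calendar. Measure every bottle, subtract the substrate-free methane, and compare the curves. If they overlap, harvest together. If they separate, take only active bottles, each treatment in its own exponential phase.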